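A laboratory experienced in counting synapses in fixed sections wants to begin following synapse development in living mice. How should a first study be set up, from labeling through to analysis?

I'd start by following dendritic spines in somatosensory cortex with two-photon microscopy, ideally on an established rig. Pilot in three or four mice around P21 to P30, since younger pups make surgery much harder.

- Label sparsely. Electroporate at E15.5 with a red fill and PSD95.FingR-GFP to mark excitatory synapses in layer 2/3. Thy1-YFP-H mice are simpler if layer 5 spines in older juveniles will do.
- Fit a 3 mm window and headplate, allowing about two weeks for recovery where age permits. Thinned skull is better for a few sessions starting immediately.
- Image at roughly 0.1 to 0.15 µm per pixel with 0.5 to 1 µm steps, using the lowest workable power. Keep mice warm and sessions under an hour.
- Return every one or two days using a blood vessel map, following 100 to 200 spines per mouse.
- Score gains, losses and survival in 3D, blind to condition. Treat the mouse as the replicate, budgeting six to eight per group across several litters until the pilot gives you a variance.

If you label presynaptic puncta instead, use daily stacks for net density and track individuals in short movies. Young puncta can move, split and merge within minutes, which daily matching would count as turnover.

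Include two spine stacks taken minutes apart, because their apparent turnover estimates your measurement error. Finish with your existing strength: stain the imaged tissue for synaptic markers and glial activation, and compare with unoperated littermates.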